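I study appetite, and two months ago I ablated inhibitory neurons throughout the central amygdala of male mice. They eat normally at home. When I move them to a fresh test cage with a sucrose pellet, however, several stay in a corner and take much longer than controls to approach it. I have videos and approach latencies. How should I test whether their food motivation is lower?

Check for seizures first. This lesion can produce epilepsy by two months, and cage changes appear to set off attacks, so your latencies may include seizures and the sluggishness that follows. Video alone misses subtle episodes. Record both groups with synchronized EEG and video for several days at home, then through transfer and the pellet test. Examine each still period for spikes or large discharges followed by flattening, compared with baseline. Report incidence, and compare latencies with and without trials containing ictal or postictal time. Until then, report delayed approach after ablation, possibly caused by seizures.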